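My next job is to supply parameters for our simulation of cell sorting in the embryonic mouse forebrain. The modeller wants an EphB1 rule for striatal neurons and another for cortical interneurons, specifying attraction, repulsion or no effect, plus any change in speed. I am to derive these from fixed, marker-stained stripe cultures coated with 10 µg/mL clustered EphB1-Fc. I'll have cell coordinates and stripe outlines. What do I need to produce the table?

A quick analysis would give striatal neurons "no effect", and every simulation would inherit that mistake. They spread evenly at this dose despite detecting it, and the interneurons' repulsion would falsely reassure me that there was enough protein.

I need two coatings side by side: 10 µg/mL with 30 µg/mL clustering antibody, and 50 µg/mL with 80 µg/mL. Most striatal neurons lie on the latter, while interneurons avoid both. I'll request an Fc-only control for each, matched in molarity and antibody, and calculate on-stripe and off-stripe densities per population. If controls shift, I'll suspect the coating and withhold those values.

I mustn't enter 50 µg/mL as a threshold, since it is merely a dose that works. Nor can I turn accumulation into zero speed, because selective adhesion could produce it. For motility I'll ask for explant outgrowth, scored by cell type, with 5 µg/mL soluble EphB1-Fc against Fc alone. Shorter distances would establish reduced migration without explaining the gathering.

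I'll deliver preferences by population and coating, and leave speed unassigned until motility is measured.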